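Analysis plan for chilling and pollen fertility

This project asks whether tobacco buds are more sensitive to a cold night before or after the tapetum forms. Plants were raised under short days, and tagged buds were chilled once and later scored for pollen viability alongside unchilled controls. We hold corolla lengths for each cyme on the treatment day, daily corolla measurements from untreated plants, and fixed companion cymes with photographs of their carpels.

Conventionally, bud positions with unfused carpels would be classed as pre-tapetal, but the inner tapetum forms about two days before fusion under short days. That class would mix both conditions and could hide a difference in sensitivity.

We will instead section companion buds, scoring fusion, inner tapetum and outer tapetum separately within each, and locate each onset by age. This also checks a timing known from only one cultivar.

After confirming similar exponential corolla growth in successive flowers, we will choose a reference length R within that phase. Intervals between successive flowers reaching R, called plastochrons, will be averaged by position. Each cyme's index is n + ln(Ln/R)/ln(Ln/Lnext), where flower n is the youngest exceeding R, and Ln and Lnext are its length and its successor's. Converting index differences into days aligns the cymes, and subtracting successive plastochrons ages younger buds.

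We will compare viability losses, relative to controls, in buds chilled before and after inner tapetum onset. Buds within about a day of onset will be reported separately, because ages are about that uncertain.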